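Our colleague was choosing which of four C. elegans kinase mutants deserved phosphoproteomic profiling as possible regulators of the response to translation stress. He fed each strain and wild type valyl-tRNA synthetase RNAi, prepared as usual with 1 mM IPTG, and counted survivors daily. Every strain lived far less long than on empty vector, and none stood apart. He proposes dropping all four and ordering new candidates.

Uniformly early deaths can arise when an essential enzyme is depleted so severely that protective pathways no longer help. These curves therefore cannot justify discarding any kinase. He should try 0.1 and 0.25 mM IPTG beside 1 mM, with matching plates, and adjust until wild type loses only about 15–20% of its lifespan. Because that window is a tentative guide, he should retest the mutants at two doses. Profiling should go to those that lose a larger fraction of their empty-vector lifespan than wild type does under comparable partial knockdown.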